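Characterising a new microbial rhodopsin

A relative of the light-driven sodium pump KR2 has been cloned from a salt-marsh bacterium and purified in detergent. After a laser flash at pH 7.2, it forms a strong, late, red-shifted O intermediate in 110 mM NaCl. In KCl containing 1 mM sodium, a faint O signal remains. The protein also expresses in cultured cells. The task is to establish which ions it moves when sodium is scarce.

The customary approach treats KCl as a blank and assigns whatever survives to leftover sodium or protons. This assumes that potassium is inert. KR2, however, pumps it weakly at around 100 mM, giving a small O signal at neutral pH where 1 mM sodium alone gives almost none. A relative may do likewise.

The decisive control uses a bulky, non-transported cation, N-methyl-D-glucamine (NMG).

1. Record spectra in 110 mM sodium, in 1 mM sodium plus NMG, and in 1 mM sodium plus potassium. Match pH and ionic strength.
2. Subtract the NMG signal from the potassium signal and assign the excess to potassium. Confirm by titrating potassium at fixed sodium.
3. Test transport by whole-cell voltage clamp. Vary the intracellular solution, since it feeds an outward pump. Add trafficking signals at both termini if currents are tiny.
4. Fit the light-off decay with two exponentials, and combine their amplitudes and time constants as τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Below saturation, added substrate should increase stationary current and shorten τ.
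5. Vary intracellular pH from 6 to 9 at low sodium, using a known proton pump as a positive control. Current lost at acidic external pH without slower kinetics may indicate inactivation.
6. Compare spectra with flash-induced currents at identical sodium and pH, weighting each decay component by its charge, Aτ.

The electrical steps are needed because O amplitude can change while transport does not, possibly because sodium-free O absorbs like the dark state. An absent O therefore cannot establish proton pumping.

This reasoning rests on one pump, and laboratories disagree, so test each homologue afresh. A general salt effect, a role for residual sodium at alkaline pH, and very high-affinity proton transport all remain possible.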